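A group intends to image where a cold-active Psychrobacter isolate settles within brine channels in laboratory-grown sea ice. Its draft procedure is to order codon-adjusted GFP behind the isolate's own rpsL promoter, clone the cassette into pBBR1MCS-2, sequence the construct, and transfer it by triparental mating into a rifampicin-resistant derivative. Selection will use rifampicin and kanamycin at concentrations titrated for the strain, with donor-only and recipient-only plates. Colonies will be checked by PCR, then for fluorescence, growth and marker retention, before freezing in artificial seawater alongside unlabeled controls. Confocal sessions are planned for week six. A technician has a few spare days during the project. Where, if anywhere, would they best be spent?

Most of the ways this labeling could go wrong already have an answer in the draft. A native rpsL promoter and adjusted codons make expression plausible, and sequencing catches cloning errors. Titrated antibiotics and single-parent plates expose failures of selection, while PCR distinguishes transconjugants from spontaneous resistant mutants. Slow GFP maturation in the cold, growth burden and plasmid loss are real possibilities, but the planned colony checks address them. Unlabeled controls cover background in the ice. Repeating any of this would add little.

Every one of those later checks, though, presupposes that the plasmid can enter the isolate, replicate and confer kanamycin resistance. Nothing stated shows that it can. The pBBR1 replicon has a broad host range, but that does not guarantee maintenance in a particular environmental Psychrobacter; results in this genus vary between laboratories, with both successes and failures. Restriction systems may also destroy incoming DNA, and the mating needs a temperature that suits both the E. coli partners and a cold-active recipient.

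As drafted, the first test of this assumption comes after synthesis, cloning and sequencing. Blank plates at that point would leave little time to obtain another backbone, rebuild the construct and grow ice before week six. Yet the question does not depend on GFP at all. The empty vector carries the same replicon, transfer functions and marker, so it can be tested while the cassette is being made. The work takes a few days at the bench, spread around incubations, and uses materials the project already requires. A rehearsal of the ice imaging would be useful, but less likely to change what has to be built.

The spare days are best spent at the start, mating empty pBBR1MCS-2 into the rifampicin-resistant recipient with the planned control plates. If PCR-positive colonies grow on restreaking under selection, cloning should proceed as written. If none appear although both parents survive the mating conditions, the group should try a different replicon, such as an RSF1010 derivative or a Psychrobacter shuttle vector, and put the cassette into the one that establishes.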